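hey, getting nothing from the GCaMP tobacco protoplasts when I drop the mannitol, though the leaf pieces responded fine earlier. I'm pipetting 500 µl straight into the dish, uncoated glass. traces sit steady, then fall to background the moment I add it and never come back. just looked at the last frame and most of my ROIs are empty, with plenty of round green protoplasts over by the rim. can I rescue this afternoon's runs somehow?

Probably not, as it looks like the addition swept your protoplasts out of the ROIs. Check the movies for any that stayed visible and in focus, and track those individually. Exclude the rest rather than scoring them as nonresponders.

Round, green protoplasts are probably still usable, so you could rerun today. Coat the glass with 0.01% poly-L-lysine for 15 to 30 minutes, rinse well, and let them settle for 20 minutes. Add the solution gently down the wall at a consistent rate, keeping calcium constant. If they still move, trap them under a thin layer of low-melting agarose made in mannitol buffer.

First try 500 µl of unchanged mannitol buffer, which checks both that they stay put and that flow alone doesn't trigger a signal.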